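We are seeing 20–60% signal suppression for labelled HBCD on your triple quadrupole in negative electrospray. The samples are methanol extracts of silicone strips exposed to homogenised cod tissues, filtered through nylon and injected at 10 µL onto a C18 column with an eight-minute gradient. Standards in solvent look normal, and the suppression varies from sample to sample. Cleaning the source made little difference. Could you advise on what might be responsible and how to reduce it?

The most likely cause is coextracted cod lipid eluting with HBCD. Normal solvent standards and the lack of improvement after source cleaning both point to the extracts rather than the instrument.

To locate the source, prepare a methanol blank passed through nylon, an unfiltered extract of unexposed silicone and a cod extract. Spike each with labelled HBCD just before injection and compare with a solvent standard. The possibilities, in order, are:

1. Tissue lipids are responsible if only the cod extract is suppressed. Fatty acids and phospholipids transfer into methanol and vary between samples. Rinse strips briefly with water and wipe them thoroughly before extraction. Then exchange the extract into hexane and pass it through about 1 to 2 g of 44% sulfuric acid silica, eluting with hexane/dichloromethane (1:1) and returning to methanol. HBCD tolerates this, but check recovery of each isomer.
2. Lipids may be carrying over from earlier injections. Suspect this if a standard run straight after several samples is low. Add a three to five minute wash with strong solvent, such as isopropanol/acetonitrile, at a flow that keeps pressure within limits.
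3. Silicone oligomers are implicated if the unexposed strip causes suppression. Pre-extract strips thoroughly with ethyl acetate, then methanol.
4. Nylon may release interfering compounds or retain HBCD. Test retention by spiking before and after filtration, and centrifuge instead if either occurs.

For immediate relief, inject 2 to 3 µL or dilute fivefold, if sensitivity allows. Infusing HBCD after the column while injecting an extract will show where suppression occurs, and extending the gradient to about 15 minutes may move the isomers clear.

Your existing results may still be usable if each isomer has its own carbon-13 standard and adequate signal, since deuterated standards can elute slightly earlier and compensate less well. If suppression remains above roughly 20% after cleanup, try APCI, which is generally less susceptible, and confirm that it meets your detection limits.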